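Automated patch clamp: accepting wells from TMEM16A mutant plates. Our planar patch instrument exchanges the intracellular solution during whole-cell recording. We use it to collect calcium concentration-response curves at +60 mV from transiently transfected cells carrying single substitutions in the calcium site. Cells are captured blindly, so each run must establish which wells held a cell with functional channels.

End each run with millimolar intracellular cadmium, because a positive control should be the activator least sensitive to the mutations. Wildtype rankings mislead here. Although about 1,000-fold weaker than calcium on wildtype, cadmium activates mutants that 10 mM calcium or strontium leaves closed, with no cysteine substitution needed.

1. Validate 10 µM to 10 mM cadmium on wildtype and severely impaired mutants. The evidence comes from excised patches, so delivery on this instrument needs checking.
2. Prepare 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2. Exclude chelators and flush out earlier solutions, since bound cadmium is unavailable to the channel.
3. Perfuse it internally after the calcium series, so that it cannot affect those measurements.
4. Include washout and untransfected wells, which help distinguish activation from leak.
5. Keep wells that respond only to cadmium. Rejecting them would discard the strongest calcium defects.
6. Mark wells with neither response as inconclusive, because rundown can also silence channels.
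7. Avoid treating the cadmium current as maximal, since some mutants remain unsaturated.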